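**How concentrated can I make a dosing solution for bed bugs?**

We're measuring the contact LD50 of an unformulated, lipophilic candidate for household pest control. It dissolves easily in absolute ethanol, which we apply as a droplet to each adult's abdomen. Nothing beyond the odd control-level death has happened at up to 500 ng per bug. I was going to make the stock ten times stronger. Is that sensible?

**Best answer**

Keep your doses for now and add 0.01% (v/v) Tween-80. Dilute a 1% ethanolic stock hundredfold in ethanol, and use that for every dose and the control. Dissolving a compound doesn't guarantee delivery through waxy cuticle, and leaving out surfactant can make it seem at least tenfold weaker. The evidence is narrow and comes mainly from psyllids, so run plain ethanol doses alongside, with their own control, and check that vehicle deaths stay under 10%. If only the Tween series kills, formulation was limiting. Go stronger only if both fail.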